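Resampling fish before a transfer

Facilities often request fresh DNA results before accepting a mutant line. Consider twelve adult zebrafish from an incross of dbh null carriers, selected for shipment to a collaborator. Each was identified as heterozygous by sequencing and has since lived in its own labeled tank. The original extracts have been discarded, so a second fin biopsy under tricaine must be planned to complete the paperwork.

A confirmatory genotype comes from a sliver of regrown fin, cut during brief anesthesia and amplified by PCR. The dose must therefore be chosen from what is already known about the animal. In a dbh line, this matters when adults could be homozygous null. Limited practical experience indicates that such fish often die after 0.16 mg/ml tricaine and survive 0.08 mg/ml, which is why unsorted incross offspring all receive the weaker bath.

These twelve, however, are sequenced heterozygotes whose identities have been preserved. No anesthetic problem has been reported for that genotype, and the standard procedure applies.

Prepare 0.16 mg/ml by adding 10 ml of buffered 4 mg/ml stock to 240 ml of system water. Place one fish in the bath and wait until it lies over and no longer reacts to a light tail pinch. Confirm that the gill covers are moving evenly, take the biopsy and move the fish directly to clean water. Once it swims normally, return it to its own tank, and check its condition the next day.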